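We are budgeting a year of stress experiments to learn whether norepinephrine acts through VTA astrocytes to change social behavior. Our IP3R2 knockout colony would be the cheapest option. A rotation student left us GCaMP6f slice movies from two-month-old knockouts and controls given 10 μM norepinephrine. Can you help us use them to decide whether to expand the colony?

Base the decision on how much signal the deletion leaves behind.

Begin by verifying that control somata respond. This dose can engage almost all of them, but laboratories get conflicting results and the reason is unsettled. If yours do not respond, quiet knockouts tell you nothing, and you should image hippocampal astrocytes to test the setup.

Next, outline cells without regard to activity. Subtract each cell's pre-drug mean and divide by that same mean. Take sixty seconds from the point where the full field climbs two standard deviations above baseline. Express knockout maximum and area as fractions of control, and overlay the traces.

Be prepared for most knockout cells to show a prolonged rise, with roughly a third of the height and half the area of the oscillating controls. This is not well replicated, so let your movies decide.

If that much survives, normal social behavior in knockouts would leave your question unanswered. I would then fund astrocyte-specific α1 receptor knockdown in the VTA, after checking that 10 μM prazosin suppresses your control response.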